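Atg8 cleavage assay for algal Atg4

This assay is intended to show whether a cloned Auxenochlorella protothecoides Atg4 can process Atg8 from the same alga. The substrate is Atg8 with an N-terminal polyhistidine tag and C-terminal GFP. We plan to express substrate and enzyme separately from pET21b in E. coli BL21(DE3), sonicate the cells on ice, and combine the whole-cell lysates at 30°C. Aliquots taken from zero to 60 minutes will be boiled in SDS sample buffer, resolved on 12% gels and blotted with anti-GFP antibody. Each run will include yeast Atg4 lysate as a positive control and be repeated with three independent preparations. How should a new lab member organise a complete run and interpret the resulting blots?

Let's draw the substrate first. Atg4 cuts after Atg8's conserved C-terminal glycine, so anti-GFP should show a roughly 42 kDa fusion becoming a roughly 28 kDa product. The released His-Atg8 is invisible.

Could bacterial proteases produce that band? GFP resists digestion and its linker is exposed, so a little clipping is plausible. However, BL21 lacks Lon and OmpT, and E. coli has no Atg4, so substantial conversion within an hour is unlikely. Empty-vector lysate measures that background directly.

For each preparation, we confirm expression and make fresh lysates with about 1 mM DTT, omitting cysteine protease inhibitors. We split one substrate lysate among algal Atg4, yeast Atg4 and empty-vector reactions, matching total protein. For time zero, we add the lysates separately to sample buffer, since cleavage can be fast. We then sample at 5, 15, 30 and 60 minutes, boiling immediately.

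If the fusion declines while a product matching the yeast control accumulates, and the empty-vector lanes stay steady, algal Atg4 processes Atg8. A constant faint GFP band is background. If only yeast Atg4 works, we check the algal enzyme's solubility, and if neither works, we check substrate and buffer. An uncleavable glycine-to-alanine substrate would additionally confirm the site.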